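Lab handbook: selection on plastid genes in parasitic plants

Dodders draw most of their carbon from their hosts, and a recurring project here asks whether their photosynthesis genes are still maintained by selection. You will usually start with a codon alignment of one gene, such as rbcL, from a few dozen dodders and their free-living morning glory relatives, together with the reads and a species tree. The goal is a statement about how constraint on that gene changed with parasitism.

Use RELAX, which fits ω(test) = ω(reference)^K, where ω is dN/dS. K below 1 means relaxation and K above 1 means intensification. Always test the major dodder lineages separately before reporting either.

1. Verify premature stops, frameshifts and any splice-site mutations against the reads, and place them on the tree. Unshared mutations suggest independent losses. Keep alignable pseudogenes, with disrupted codons masked.
2. Write down the subclades before running anything, using the deepest well-supported splits. Intact genes need this too, since relaxation can precede loss. Avoid groups of only a few short branches, which have little power.
3. Run all dodders against the free-living relatives, and mark the result provisional. This fit imposes one K on every parasite. A single lineage can pull it significantly above 1 while another is relaxed, even when the run converges well.
4. Run each subclade, internal branches included, against that same reference. This is the step that can change your conclusion. Specify the reference explicitly and leave the other dodders unlabelled, so they stay out of the baseline. Correct the p-values for multiple tests.
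5. Compare the K estimates as well as their significance. If directions agree, the pooled value is a fair summary. If they conflict, report each lineage and make no claim for the genus. Repeat the pooled run without the apparent driver to check its influence.
6. Check each result against the mutation map and branch-model dN/dS. Intensification in a group with pseudogenes suggests mixed regimes or misalignment. Rerun without pseudogenes to learn whether intact copies are also relaxed.
7. Apply the same partitions to related photosynthesis genes, to see whether the shift is specific to yours.

Record nonsignificant results as inconclusive, and never equate K below 1 with loss of function. For a gene too eroded to align, skip RELAX and report the inactivating mutations.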